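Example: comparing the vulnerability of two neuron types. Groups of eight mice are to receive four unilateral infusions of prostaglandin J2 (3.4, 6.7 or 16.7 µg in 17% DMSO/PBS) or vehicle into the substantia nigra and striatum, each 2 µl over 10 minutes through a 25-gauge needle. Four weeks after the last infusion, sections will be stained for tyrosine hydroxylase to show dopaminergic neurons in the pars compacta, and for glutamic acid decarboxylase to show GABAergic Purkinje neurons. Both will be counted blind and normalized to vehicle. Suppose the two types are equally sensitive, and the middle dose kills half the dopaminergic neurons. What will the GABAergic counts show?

Equal sensitivity gives equal loss only with equal exposure. We might wonder whether the infusion reaches the GABAergic neurons of the pars reticulata, but these adjoin the pars compacta, and 2 µl should readily reach them. The cells named for counting, however, are Purkinje neurons, which lie in the cerebellar cortex, millimetres from either site. Little of a reactive, locally infused prostaglandin will get there, so their survival says nothing about sensitivity. The proper comparison is with glutamic acid decarboxylase-positive neurons in the pars reticulata, which should fall by roughly half if similarly exposed.

As written, the Purkinje counts will stay near 100% of vehicle, falsely suggesting that GABAergic neurons are resistant.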